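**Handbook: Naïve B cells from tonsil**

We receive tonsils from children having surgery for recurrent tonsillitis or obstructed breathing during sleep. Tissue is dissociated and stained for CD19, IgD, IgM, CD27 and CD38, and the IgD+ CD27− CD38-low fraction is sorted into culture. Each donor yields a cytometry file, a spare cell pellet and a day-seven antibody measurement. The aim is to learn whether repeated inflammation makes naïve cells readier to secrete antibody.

1. **Sequence receptors from every donor's pellet.** This step matters most. Memory cells sharing the naïve surface profile could supply the antibody, and a post-sort purity run cannot distinguish them.
2. **Score isotype and mutations per sequence.** Expect essentially germline IgM/IgD. Isotype alone overlooks unswitched memory, while one or two mutations do not prove memory origin.
3. **Compare the memory-like fraction between surgical groups.** If it differs, repeat the secretion analysis with that fraction as a covariate, because cell mixture can masquerade as altered behaviour.
4. **Tighten gates only after demonstrating contamination.** Draw polygons around CD20-low/mid, CD24-low/mid, CD21-mid cells and pilot the yield in both groups. Losses are substantial, and these boundaries have only been evaluated computationally, in blood.
5. **Repeat steps 1–3 after any change.** Better purity does not guarantee that the link with disease has gone.
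6. **Establish our own tonsil baseline.** Laboratories disagree, and blood values may not apply. Computational CITE-seq gating can admit roughly three memory cells in ten, whereas fluorescence sorts seem much purer. The gap is unexplained.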